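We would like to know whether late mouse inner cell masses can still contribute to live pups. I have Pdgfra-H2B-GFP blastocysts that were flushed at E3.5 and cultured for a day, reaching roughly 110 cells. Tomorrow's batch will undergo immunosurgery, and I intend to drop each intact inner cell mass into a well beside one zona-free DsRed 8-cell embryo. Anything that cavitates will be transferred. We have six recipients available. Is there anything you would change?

Yes. Place the primitive endoderm face of every inner cell mass against the host, with the epiblast pointing away. Dropping them in leaves this to chance. Outward-facing endoderm stays on the surface where trophectoderm should be, and those embryos cavitate and implant but fail to reach term. You could mistake that loss for poor donor potential.

1. Find the GFP-positive layer under a fluorescence stereomicroscope.
2. Put donor and host in M2 with 300 µg/ml phytohaemagglutinin, keeping them separate.
3. Still under fluorescence, roll the green face towards the blastomeres and nudge until they stick.
4. Rinse in M2, culture each pair in KSOM under oil, and confirm in the well that the donor has not rolled.
5. After about 24 hours, reject embryos with green endoderm on the outer surface. Transfer the rest to the oviducts of day-one pseudopregnant females.

The evidence for this is limited, so culture a few extra pairs for 48 hours and stain for CDX2. You should see unbroken trophectoderm around all the donor cells.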